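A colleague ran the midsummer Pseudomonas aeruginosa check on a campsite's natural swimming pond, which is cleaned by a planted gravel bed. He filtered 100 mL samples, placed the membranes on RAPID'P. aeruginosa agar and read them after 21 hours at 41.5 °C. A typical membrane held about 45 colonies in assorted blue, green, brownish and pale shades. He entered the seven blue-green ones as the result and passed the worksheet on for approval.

The result should not be approved yet, because it is probably too low. On this agar, P. aeruginosa from pond water often has a brown tinge, and counting only blue-green colonies can miss more than half of it. He should recount membranes bearing 10–80 colonies, accepting blue, green, brown and mixtures of these.

That wider count will include some background organisms, many of which grow on a membrane but fail on the agar itself. He should therefore streak every candidate straight onto fresh RAPID'P. aeruginosa agar, at most eight to a plate, for 21 ± 3 hours at 41.5 °C. The number regrowing in a target colour is his count per 100 mL. Nearly all genuine colonies survive this step. About a quarter of candidates drop out with effluent, and he can expect somewhat fewer losses with pond water.

Evidence from naturally contaminated ponds is thin. He can check by identifying all colonies from several membranes by MALDI-TOF, keeping parallel streaks on non-selective agar so that the failures can also be named.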